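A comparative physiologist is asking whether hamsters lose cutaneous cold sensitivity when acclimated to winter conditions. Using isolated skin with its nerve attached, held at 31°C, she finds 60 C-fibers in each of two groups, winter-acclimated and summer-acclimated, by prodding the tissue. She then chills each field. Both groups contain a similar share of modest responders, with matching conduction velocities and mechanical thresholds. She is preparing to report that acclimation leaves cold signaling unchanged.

**Question 1. Why do her data fall short of that conclusion?**

They describe the common fibers. When a class is absent from n sampled units, its true share can still be about 3/n, which is 5% for 60. A class that small could fire strongly enough to carry much of the cold signal, and it could differ between groups unnoticed. Its members might even respond to prodding and conduct at ordinary speeds, so matching those properties does not show that she sampled everything.

**Question 2. What should she add at the bench?**

She should hunt separately with ice in both groups, starting from warm skin. The bath belongs at 33–35°C, because 31°C can obscure fibers with thresholds near that temperature. Faster flow will hasten rewarming.

She divides filaments until each has C-fiber activity and one to five mechanical fields, using those to adjust the gain for small spikes. She then moves a 1 cm³ ice cube slowly over the corium without contact, watching for an instant, lively discharge that ceases shortly after the ice leaves. Each such spot is enclosed in a ring, verified as a single unit, rewarmed, and cooled to about 7°C over 60 seconds. A mechanical test follows, since both nociceptors and pure thermoreceptors turn up. Every filament goes into the log, including unresponsive and multi-unit ones, with 100 or more per group as a starting target.

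**Question 3. How should she analyze the two samples?**

Only the prodded sample gives percent responders, because ice preferentially finds strong ones. The ice sample gives positive filaments divided by filaments tested. With both samples recorded from the same baseline, she plots spike count, peak rate, threshold and static fraction by search method. Static fraction is the share of spikes falling in the near-plateau part of her temperature trace, such as seconds 16–60.

Hamsters may have no such rare class, and searching is how she checks. Any claim of depletion requires comparable effort in both groups, and attributing it to a channel requires pharmacological confirmation.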